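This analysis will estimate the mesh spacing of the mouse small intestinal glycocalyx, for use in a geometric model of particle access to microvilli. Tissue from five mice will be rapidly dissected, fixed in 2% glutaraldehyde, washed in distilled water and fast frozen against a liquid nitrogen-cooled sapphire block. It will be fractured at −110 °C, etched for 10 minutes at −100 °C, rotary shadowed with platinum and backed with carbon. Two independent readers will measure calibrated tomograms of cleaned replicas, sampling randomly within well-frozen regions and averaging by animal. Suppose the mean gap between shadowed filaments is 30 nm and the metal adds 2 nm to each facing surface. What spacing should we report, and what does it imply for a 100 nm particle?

I start with the coating. Each gap is bounded by two surfaces, each thickened by 2 nm, so the underlying gap is 30 + 4 = 34 nm. A centre-to-centre spacing would also need the filament diameter.

Could glutaraldehyde have created the mesh? It reacts mainly with amines, which are sparse in heavily glycosylated mucin domains, and the filaments are already anchored and crowded. Some added contacts are possible, so I would be cautious about interpreting individual junctions. However, bundling would generally widen gaps, making the native mesh finer. For native gaps to reach 100 nm, fixation would have to shrink spacing threefold, roughly a ninefold increase in filaments per unit area. That is implausible for a layer tethered to microvilli that retain their packing.

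I also wonder about the etch. Ice at −100 °C sublimes at roughly 1–2 nm per second, so ten minutes removes up to about a micrometre. That exposes many mesh spacings while staying within the roughly 10 µm well-frozen zone. Unsupported filaments could shift, but even a 30% error would put the gap at only about 24–44 nm.

I would report a mean surface-to-surface spacing of about 34 nm for fixed, freeze-etched glycocalyx, with the variation between animals. A rigid 100 nm particle is about three times wider, so the model should predict its exclusion from the microvilli wherever the layer is intact. Any access would depend on rare large openings, damage or filament displacement, which the mean does not describe.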